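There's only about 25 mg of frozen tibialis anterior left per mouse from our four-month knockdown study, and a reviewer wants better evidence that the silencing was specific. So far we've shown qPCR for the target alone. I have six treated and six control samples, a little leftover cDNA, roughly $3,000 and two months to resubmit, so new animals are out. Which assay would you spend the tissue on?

I'd spend most of it on RNA-seq of all twelve samples, since it tests for effects on related genes, off-target silencing and interferon responses at once. Stranded poly(A) libraries at 25 to 30 million reads often cost $150 to $250 each, but get a quote and a four-week turnaround confirmed first, leaving money for antibodies.

Pulverize each piece under liquid nitrogen, because fiber types vary across the muscle. Extract about 15 mg with TRIzol, column cleanup and DNase, mixing the groups within batches and aiming for RINs above 7. If the RNA is degraded or the quote too high, use 3' tag sequencing.

Keep the remainder for Westerns of the target and its nearest relative, using paralog-specific antibodies. Prolonged knockdown can sometimes lower a relative's protein without changing its mRNA, which sequencing would miss. That may not apply to your target, so let the blot decide.

Check paralogs and transcripts with partial matches to your knockdown sequence. If you used RNAi, also test whether genes with 3' UTR seed matches shift downward as a group, using Sylamer or a cumulative fold-change plot. Four months of knockdown will cause downstream changes, so your evidence is that predicted off-targets aren't preferentially reduced. Meanwhile, use the leftover cDNA for the closest paralogs and Ifit1.

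I'd put the Westerns ahead of sequencing if the reviewer asked about protein or related family members. If the concern is whether the phenotype is on-target, add a second silencing sequence or a rescue in C2C12 myotubes, and acknowledge that you haven't done this in vivo.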